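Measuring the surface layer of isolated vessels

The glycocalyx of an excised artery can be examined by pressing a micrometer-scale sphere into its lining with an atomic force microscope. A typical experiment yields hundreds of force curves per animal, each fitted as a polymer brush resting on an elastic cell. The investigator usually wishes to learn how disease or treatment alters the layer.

Interpretation must begin with classification, because some sites lack a detectable brush. The model nevertheless gives them a short length and a high modulus, so pooling confuses disappearance with thinning.

Model log length and log deep modulus jointly as a mixture of two Gaussians, and regard curves in the longer, softer component as covered. Report two quantities per animal: the proportion covered and the geometric mean length of covered sites only. Support for these labels remains limited, and the algorithm divides any dataset, so verify that the clusters are distinct and spatially patchy.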